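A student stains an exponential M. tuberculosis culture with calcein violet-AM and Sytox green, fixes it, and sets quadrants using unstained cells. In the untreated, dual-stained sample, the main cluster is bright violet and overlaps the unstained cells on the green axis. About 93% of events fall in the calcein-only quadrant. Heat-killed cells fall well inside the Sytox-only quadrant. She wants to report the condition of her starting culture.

**1. When do quadrants based on unstained cells give a misleading live fraction?**

They mislead when Sytox background carries intact cells across the green threshold. Part of the live cluster is then scored as double-positive, and the shortfall is easily blamed on the waxy envelope or the fixative. In that event, the boundary must be redrawn around the stained live population.

**2. Does this student need to redraw anything?**

She does not. Her live cluster sits at the same green intensity as unstained cells, so there is no background shift to accommodate. Her killed control also lands where it belongs. A polygon would enclose essentially the same events, and her quadrants can stand.

**3. How should she calculate and interpret the result?**

After the routine spillover check with single stains, she should divide each quadrant's count by the total number of bacterial events and multiply by 100. She can report 93% calcein-only as measured. It lies within the roughly 90–95% expected during healthy exponential growth, even after fixation.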